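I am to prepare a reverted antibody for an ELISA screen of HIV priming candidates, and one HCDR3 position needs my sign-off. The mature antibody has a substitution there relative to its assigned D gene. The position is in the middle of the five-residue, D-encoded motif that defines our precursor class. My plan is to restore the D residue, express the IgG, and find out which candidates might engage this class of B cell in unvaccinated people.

Is there any reason to distrust the D gene here? There would be at an ambiguous junction position. People make their own junctions, and the residue most common among them can be neither the mature nor the D-encoded one, as at 100p in PG9-like loops. For a position like that, I would search unexposed repertoires with a wildcard and take the leading residue.

But mine lies well inside the motif that defines the class. Every qualifying precursor carries the D-encoded residue, because a sequence without it would not qualify. A search within the class could only return that answer, and opening the position would let in sequences from outside the class. The mature substitution can be reverted in the ordinary way.

So the work goes like this:

1. I'll align the heavy and light chains to their germline genes at the nucleotide level and mark the motif on the construct map.
2. I'll revert the V segments and the clearly templated D and J residues, including this one.
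3. I'll record which residues come from a gene and which are untemplated, so that anyone using the construct can see what was inferred.
4. I'll sequence the plasmids, express and purify the IgG, and check that it is intact and not aggregated.
5. I'll titrate it against each candidate, running the mature antibody alongside for comparison and an unrelated IgG for background.
6. I'll test the hits against a varied panel of natural precursors from the class. They share the motif but differ at many junction positions, so binding to my single construct does not guarantee binding to them.

This position needs no repertoire analysis. I am signing off on the D-encoded residue and ordering the gene.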